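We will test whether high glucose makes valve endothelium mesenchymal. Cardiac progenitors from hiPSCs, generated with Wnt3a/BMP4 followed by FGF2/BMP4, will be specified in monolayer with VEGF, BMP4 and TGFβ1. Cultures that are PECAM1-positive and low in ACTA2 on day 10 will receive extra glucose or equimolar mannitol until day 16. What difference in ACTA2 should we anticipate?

Most readers would ask about osmotic stress, but the mannitol arm already accounts for it. The weaker point is that markers are being accepted as evidence of how cells will behave. A marker reports one step, and can stay encouraging when something beyond it fails. Certain mutant worms, for example, stain more widely for an activated kinase although crosses indicate weaker signalling.

Here the marker is low ACTA2, and the behaviour is remaining endothelial when left alone. Cells from this cocktail can look clean and still convert by day 16, probably a legacy of BMP4 and TGFβ1. Both arms might then look alike, and glucose be wrongly declared harmless. Its true effect cannot be predicted, and not every lab sees drift this early, so establish your baseline as follows.

1. Specify from day 4 to day 10 in E6 with 100 ng/mL VEGF, omitting BMP4, TGFβ1 and FGF2.
2. Continue that VEGF dose in both arms.
3. Switch separate positive-control wells to 100 ng/mL FGF2 and 50 ng/mL TGFβ1 on day 10.
4. Interpret the glucose result only if day-16 mannitol controls keep their day-10 shape, PECAM1 and nuclear NFATC1, and remain clearly distinct from the positive controls.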